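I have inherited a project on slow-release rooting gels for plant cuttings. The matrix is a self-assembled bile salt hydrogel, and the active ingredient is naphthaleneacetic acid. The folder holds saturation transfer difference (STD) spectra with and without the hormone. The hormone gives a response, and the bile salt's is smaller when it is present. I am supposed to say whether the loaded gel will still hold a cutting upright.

I cannot infer weakening, because fibres have no fixed site count and the hormone might join them. At matched bile salt concentration, I will take fully relaxed proton spectra of settled gels against a coaxial standard and calculate the solid fraction, 1 − visible/total. I also need carbon-13 cross-polarisation magic angle spinning spectra of wet gel. Broad hormone peaks plus more solid bile salt would make stiffening plausible, whereas more dissolved bile salt would suggest softening. Either could lower STD. This reasoning is unproven for our material, so I will confirm by rheology.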